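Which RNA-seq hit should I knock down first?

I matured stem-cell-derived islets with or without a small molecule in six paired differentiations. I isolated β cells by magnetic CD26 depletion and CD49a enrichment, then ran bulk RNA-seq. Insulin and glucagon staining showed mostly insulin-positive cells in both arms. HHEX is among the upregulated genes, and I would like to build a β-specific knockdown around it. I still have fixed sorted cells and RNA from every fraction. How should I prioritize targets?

First establish which cells supply each hit. Somatostatin-producing δ cells can be captured with β cells in this sort, and HHEX is characteristic of δ cells. If treatment increases their share, bulk HHEX can rise without any change inside β cells. Your insulin and glucagon stain cannot identify them. Carryover can be on the order of one cell in six, but findings differ among labs, so measure yours.

1. Stain sorted cells from all twelve samples for insulin and somatostatin, with DAPI. This is the decisive step. Spread them thinly so that neighbors are not mistaken for one double-positive cell.
2. Assign several hundred cells per sample to four classes: insulin-only, somatostatin-only, double-positive and double-negative. These represent presumptive β, δ, polyhormonal and other cells.
3. Divide each count by all DAPI+ cells to obtain β purity, δ carryover and the remaining fractions. For a fraction p among n cells, the 95% counting margin is about 1.96 × √(p(1−p)/n).
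4. Measure INS, GCG and SST by qPCR in the CD26+, CD49a+ and flow-through RNA. SST that is highest in the CD49a+ fraction supports co-purification, however good the INS enrichment looks. If GCG remains high or double-negative cells are common, stain another aliquot for glucagon and SLC18A1.
5. Compare δ fractions within each treated and control pair. If replication allows, refit expression with differentiation, treatment and δ fraction as terms. When δ fraction tracks treatment closely, the model cannot separate them reliably. Call the samples β-enriched with δ cells if carryover is substantial.
6. Co-stain each shortlisted gene's product with insulin and with somatostatin in both arms. Negligible signal in δ cells argues against them as the source.

Start your knockdowns with genes whose change survives the composition check and whose product appears in insulin-only cells. Hold off on HHEX until it meets both conditions.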